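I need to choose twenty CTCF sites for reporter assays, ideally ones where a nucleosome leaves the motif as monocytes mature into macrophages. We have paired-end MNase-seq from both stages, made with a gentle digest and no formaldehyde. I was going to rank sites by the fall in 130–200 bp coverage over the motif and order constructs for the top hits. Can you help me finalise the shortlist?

A quick ranking could fill your shortlist with sites that lost CTCF instead of a nucleosome. In gentle native digests, bound sites can generate fragments of around 122–137 bp, which overlap your coverage window.

Rebuild the profiles before ordering. Map flanking nucleosomes from 162–188 bp fragments, skip 138–161 bp along with its 147 bp cores, and score 122–137 bp separately. Labs have obtained differing results, so inspect a length-versus-midpoint-position plot at the more strongly bound stage and keep the long window above the central cluster.

For similarly digested samples, use shared windows, 10 bp midpoint bins, three-bin smoothing and division by the regional mean. Cluster on central signal at the bound stage and compare the same clusters across maturation.

Favour candidates where long fragments cover the motif in monocytes and give way to a gap in macrophages, remembering that this measures positioning only. Loss of short fragments alone is ambiguous, since they may include fragile nucleosomes. Confirm your choices with CTCF ChIP at both stages and H3 ChIP after gentle and heavier digestion.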